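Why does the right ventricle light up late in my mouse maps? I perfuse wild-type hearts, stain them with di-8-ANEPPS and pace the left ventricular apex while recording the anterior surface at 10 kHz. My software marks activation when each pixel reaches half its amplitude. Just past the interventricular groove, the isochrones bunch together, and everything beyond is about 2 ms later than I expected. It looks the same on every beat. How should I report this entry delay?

**Best answer:** Look at the raw upstrokes first, because the whole delay could be artifact. The right ventricular wall is thin enough that you probably also collect light from the septum. If the septum fires later, a slow climb follows the fast rise, increasing the amplitude and making the halfway crossing roughly 2 ms late on every beat.

Using minimally filtered traces, label each pixel as uniform, slow then fast, or fast then slow. Be suspicious if the last class covers your late region. Retime all pixels at the peak of the Savitzky–Golay derivative, using the shortest window that gives a stable peak, and check that it lands on the initial fast rise. Map the difference between the timings and recalculate the delay.

This only halves the error, roughly, so a leftover millisecond proves nothing. These sizes rest on thin evidence and should never simply be subtracted. To establish a delay, time the steepest downstrokes of unipolar electrograms on both sides. Otherwise, report both optical timings and avoid blaming conduction wherever the upstrokes have two phases.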